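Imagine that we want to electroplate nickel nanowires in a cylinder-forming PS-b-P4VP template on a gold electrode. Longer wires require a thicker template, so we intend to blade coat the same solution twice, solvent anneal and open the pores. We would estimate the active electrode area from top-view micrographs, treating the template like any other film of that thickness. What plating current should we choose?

Current equals the desired current density times the active area. That area counts only pores reaching the gold, so it depends on cylinder orientation. Orientation, in turn, can depend on coat number: in annealed PS-b-PMMA on neutral substrates, two blade coats orient cylinders differently from one equally thick coat, possibly because each initially orders alone. Your polymer and anneal need not follow suit. Therefore, anneal a few one-coat and two-coat templates of equal measured thickness together, and compare cross-sections. If they match, use either. If they reproducibly differ, fix the count giving through-pores, and calculate the current from their area.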